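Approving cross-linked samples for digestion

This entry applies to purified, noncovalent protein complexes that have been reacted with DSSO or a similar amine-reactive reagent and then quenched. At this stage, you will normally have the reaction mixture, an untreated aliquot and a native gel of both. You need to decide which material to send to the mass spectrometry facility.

1. Never reject a batch on new subcomplex bands alone. Treated complexes can dissociate in the gel while intact in solution, although the frequency of this is unknown.
2. Make the decision by size-exclusion chromatography. Run both aliquots on one column at similar concentrations in physiological buffer, with resolution from half to twice the complex's mass. Shape influences elution, so compare against the untreated peak. If that control dissociates, choose another solution method at the working concentration.
3. Collect a matching peak for digestion, whatever the gel showed. When other species appear, retain only well-resolved intact fractions, and abandon the batch only if these are insufficient.
4. Compare both aliquots on reducing and nonreducing SDS gels to recognize existing disulfides. Accept sparse linking between subcomplexes, since small or lysine-free interfaces offer little to bridge.
5. For homo-oligomers, digest monomer and oligomer bands separately. Identifications are often missed, so intersubunit assignments require extracted ion intensities showing absence from the reduced monomer.
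6. Check links against any known structure, expecting most DSSO alpha-carbon distances to fall within about 26 Å.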